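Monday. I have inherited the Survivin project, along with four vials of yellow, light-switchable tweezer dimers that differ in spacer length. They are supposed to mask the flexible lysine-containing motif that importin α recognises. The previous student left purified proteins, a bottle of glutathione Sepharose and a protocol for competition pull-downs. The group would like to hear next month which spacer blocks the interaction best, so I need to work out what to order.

What could mislead me? These dimers can cling to Sepharose, so my gels might only identify the one that doesn't. I need a measurement without beads, which means ordering a Cy5-labelled motif peptide today.

I'll give 50 nM peptide a head start with 20 µM dimer, because prising off bound importin may fail. Then I'll add increasing importin, keeping the other two concentrations steady, and follow anisotropy. Dividing each fitted KD by the solvent-only KD gives my ranking, with bigger being better. If curves won't plateau, I'll extend them before separating close contenders.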